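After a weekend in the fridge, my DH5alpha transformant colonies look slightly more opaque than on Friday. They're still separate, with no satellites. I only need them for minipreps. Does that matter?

No, they're fine for minipreps. Colonies often look a little more opaque after a few days in the fridge, because they keep growing while the plate cools and lose a little moisture. Well-separated colonies with no satellites are just what you want.

1. Pick a single colony into 3 to 5 mL of LB with the usual antibiotic. Two colonies are plenty for a known plasmid, while four to six is sensible for a new construct.
2. Shake at 37°C and 200 to 250 rpm for 12 to 16 hours, in a tube with plenty of headspace. They may start a little slowly after the cold.
3. Prep 1.5 to 3 mL for a high-copy plasmid. For a low-copy one, grow and prep 5 to 10 mL, scaling the buffers as your kit recommends.

Save 500 µL of each culture in the fridge while you check the preps, then mix the one you want with an equal volume of 50% glycerol and freeze it at -80°C, which saves transforming again. The plate itself will keep for two to four weeks at 4°C, sealed and upside down.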